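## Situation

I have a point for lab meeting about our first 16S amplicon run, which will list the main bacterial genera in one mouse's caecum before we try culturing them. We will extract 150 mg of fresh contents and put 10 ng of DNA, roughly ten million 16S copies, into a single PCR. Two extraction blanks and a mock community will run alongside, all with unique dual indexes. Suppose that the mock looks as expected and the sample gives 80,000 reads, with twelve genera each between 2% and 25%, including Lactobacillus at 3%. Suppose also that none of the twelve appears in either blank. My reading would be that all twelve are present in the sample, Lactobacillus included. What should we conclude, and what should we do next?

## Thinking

The genus I am tempted to question is Lactobacillus, since 3% sounds small. But that is about 2,400 reads, and even the rarest of the twelve has at least 1,600. What could produce so many if the organism were absent?

Reagent contamination matters when there is little real template. Here, 3% of the input corresponds to roughly 300,000 copies, far beyond ordinary kit background. A contaminant that abundant should also dominate the blanks, where it has nothing to compete with, and it appears in neither. I can drop that explanation.

Could the reads have leaked from the mock, which may well contain a lactobacillus? Unique dual indexes reduce misassignment to far below this level. Physical carryover would have to rival a very rich caecal extract, and would bring the other mock members along in recognisable proportions. Nothing described suggests that, and the clean blanks argue against general splashing.

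Sequencing errors and chimeras mostly generate rare variants of abundant sequences, so they are poor candidates for a whole genus at several percent. The correct mock also supports the processing and classification. Using a single PCR does not worry me either, because ten million starting copies leave almost no room for a chance early amplification to take over.

Differences in lysis, primer matching and 16S copy number could shift the percentages, but the claim is only about presence. DNA might also come from dead cells, but whether these organisms will grow is what the planned culturing will address. From general knowledge, lactobacilli are ordinary residents of the mouse gut, so there is no surprising result to explain away.

None of these alternatives holds up, and I am very confident in the straightforward reading. At lab meeting I will say that all twelve genera, Lactobacillus included, are present in this mouse's caecal sample. We should go straight on to culturing, using the list to choose media and conditions, with no further validation of the sequencing.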